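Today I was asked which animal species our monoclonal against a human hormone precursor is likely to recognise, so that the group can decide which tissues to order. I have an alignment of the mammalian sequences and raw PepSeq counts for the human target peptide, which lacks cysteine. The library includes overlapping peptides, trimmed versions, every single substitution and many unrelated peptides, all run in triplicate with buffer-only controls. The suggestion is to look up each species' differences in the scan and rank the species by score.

Before scoring any species, I must separate the loss of critical residues from shifts that also occur outside the epitope. A lone cysteine tends to reduce enrichment anywhere, so I expect a loss there, with no bonus from dimerisation. Other flanking changes can push Z far in either direction. A simple lookup could therefore reject a species whose epitope is intact.

1. I'll convert counts to reads per million, bin peptides by their abundance in buffer-only controls, and subtract each peptide's control mean. Then I'll calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval. The nonbinding peptides supply the background.

2. I'll locate the epitope from the overlaps and narrow it with the trimmed versions, checking that their length was held constant with alanine, glycine, serine and threonine padding.

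3. I'll group flanking variants by their new residue and compare them with the wild-type range. The median ratio of cysteine-variant Z to wild-type Z will be my cysteine penalty. The scatter among the rest will tell me how much movement context can explain.

4. Provided the parent is strongly enriched, I'll call a position critical when at least 12 of its 19 substitutions average below a Z of 5. Each call should fall inside the trimmed epitope, and none can rest on cysteine alone.

5. I'll then return to the alignment. Species with a binding-abolishing change at a critical position go to the bottom. Those differing only in the flanks remain candidates, even if a matching cysteine variant scores poorly. Other changes within the epitope get flagged for testing.

6. I'll recommend confirming the leading candidates by surface plasmon resonance before we buy tissue.

The cysteine pattern has been seen with few antibodies and isn't established for folded proteins, so I won't carry that penalty over to the animal proteins themselves.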